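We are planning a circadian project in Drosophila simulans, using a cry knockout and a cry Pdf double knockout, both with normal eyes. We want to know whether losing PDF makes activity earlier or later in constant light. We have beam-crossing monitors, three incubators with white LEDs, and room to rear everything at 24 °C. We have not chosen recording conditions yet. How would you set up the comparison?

You will be measuring a mutation's effect during a stimulus whose strength you have to choose. A mutation can change how an animal responds to that strength, and then both the size and the sign of its apparent effect may follow from your choice. A steady control offers no warning, because it may lack the sensitivity altogether.

Your knockouts can still see the lamps. In D. melanogaster, cry flies keep nearly the same phase across intensities, whereas cry Pdf flies peak hours later than them in dim light and hours earlier in bright light. The mechanism is unknown, so for simulans this is only a suspicion. If it carries over, either answer to your question could come from the dimmer setting.

To find out, set the incubators to about 30, 300 and 1,000 lux at the tubes, with matched temperature and entrainment, and put about 30 flies of each genotype in each. Record nine days, noting period and rhythmicity, but estimate phase on day two in case these rhythms also fade. Repeat the series, and test whether the genotype gap changes with brightness. Say simply "earlier" or "later" only if that holds at every level. Otherwise, report each result with its intensity.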